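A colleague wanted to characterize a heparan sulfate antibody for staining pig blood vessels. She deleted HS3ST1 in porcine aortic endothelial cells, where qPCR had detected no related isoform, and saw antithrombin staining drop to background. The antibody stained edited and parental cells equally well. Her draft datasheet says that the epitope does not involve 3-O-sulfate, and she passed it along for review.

Her only readout of the sugar itself is antithrombin, which recognizes just some 3-O-sulfated motifs. Others can persist without detectable transcripts, possibly making up most of the original total, and the antibody could bind those. The datasheet should say that staining does not require HS3ST1-dependent, antithrombin-binding sites. Evidence on the remainder's size is limited, so she should digest heparan sulfate from both lines with heparin lyases I and II and quantify the 3-O-sulfated products, including tetrasaccharides, by LC-MS/MS against carbon-13 standards. She can exclude only structures that have disappeared.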